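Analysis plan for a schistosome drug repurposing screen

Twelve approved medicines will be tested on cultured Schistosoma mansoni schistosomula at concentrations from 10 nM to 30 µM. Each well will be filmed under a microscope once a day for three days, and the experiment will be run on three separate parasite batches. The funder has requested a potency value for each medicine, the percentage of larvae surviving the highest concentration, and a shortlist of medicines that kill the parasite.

The films will supply potency against movement, but survival and the shortlist require a separate test. A paralysed larva can keep intact membranes and active enzymes. In juvenile liver flukes, this state can last for days at roughly a thousand times the motility IC50. That evidence is narrow, so we will measure survival directly in our species.

1. Validate the stain before screening. Healthy schistosomula must stain green and heat-killed ones red. The conditions below come from liver fluke work and will be adjusted if these controls fail.

2. Measure movement at 24, 48 and 72 hours against solvent controls filmed at the same time, since control activity can change during culture. Label each fitted value "motility IC50".

3. Immediately after the final film, wash the same larvae three times with phosphate-buffered saline at 37°C.

4. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Incubate for 20 minutes at 37°C in the dark, and image both fluorescence channels.

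5. Confirm that the solvent and killed controls on each plate stain as expected. Score green larvae without red as viable and red larvae without green as dead. List ambiguous larvae separately.

6. Calculate percentage viability as 100 × viable larvae / larvae examined. Give counts and replicates for every dose, separately from motility.

7. Build the shortlist from confirmed deaths alone. Neither a low IC50 nor total stillness qualifies a medicine. Describe motionless green larvae as immobilised but viable at 72 hours.

8. Where staining is missing or fails, report the number moving and give the funder "survival not determined".

Green staining does not establish that larvae can recover or infect. Recovery will be tested in parallel wells by washing out the drug and continuing culture. Medicines that only paralyse will be listed as motility inhibitors, since they may still be therapeutically useful.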